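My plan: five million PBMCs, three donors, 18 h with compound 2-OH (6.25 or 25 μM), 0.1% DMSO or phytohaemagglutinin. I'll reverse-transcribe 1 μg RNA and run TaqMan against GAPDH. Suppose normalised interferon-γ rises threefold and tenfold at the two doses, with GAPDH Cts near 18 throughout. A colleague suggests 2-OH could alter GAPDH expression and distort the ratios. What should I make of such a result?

A resting lymphocyte that meets an activating compound can begin transcribing interferon-γ within hours. As it enlarges, it also increases glycolysis and ribosome production, so GAPDH could well change by 18 h, particularly with phytohaemagglutinin. The colleague's mechanism is therefore reasonable, but its size can be checked against the data.

To create apparent threefold and tenfold rises with no change in interferon-γ, GAPDH would have to fall by those factors, delaying its Ct by about 1.6 and 3.3 cycles. Instead, it stays near 18 from the same 1 μg of RNA. Even a half-cycle drift would alter the ratios only about 1.4-fold. GAPDH could rise per cell in step with total RNA and escape notice, but that would make the normalised result understate induction per cell.

The cells also experience slightly different solvent levels if DMSO is not equalised, followed by washing and pelleting at harvest. DMSO at 0.1% is unlikely to shift the baseline severalfold. Interferon-γ mRNA is short-lived, but a few minutes of shared handling before lysis should neither erase the response nor create one that follows dose. The 18 h sample may simply miss the peak.

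The result should be read as a real, dose-dependent increase in interferon-γ mRNA of roughly threefold and tenfold in the PBMC population at 18 h. The steady GAPDH Cts answer the objection, and the raw interferon-γ Cts should be correspondingly earlier. Which cells respond, and whether they secrete more protein, are separate questions.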